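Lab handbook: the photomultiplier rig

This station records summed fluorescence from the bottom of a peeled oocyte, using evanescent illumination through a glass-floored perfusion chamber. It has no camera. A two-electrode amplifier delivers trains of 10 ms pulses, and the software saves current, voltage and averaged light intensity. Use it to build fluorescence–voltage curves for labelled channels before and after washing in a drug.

1. Start with piranha-cleaned glass stored underwater, and dry it with nitrogen just before mounting, so that the coating meets a clean surface. Only trained, protected staff may handle piranha, in a hood, unsealed and away from organics.
2. Cover the floor for 30 minutes with polyethylenimine (about 750 kDa, 8.6 mg/mL in recording saline). This step matters most. The hydrated polymer leaves a conducting space beneath the cell, within the evanescent field. Without it, the membrane seals to the glass and short pulses end before the patch reaches its commanded voltage.
3. Do not substitute albumin, because reducing stickiness adds almost no space. Polyethylenimine cushions the cell even though it is positively charged.
4. Flush well with saline and load the oocyte into the full chamber, so that free polymer is removed and the layer stays hydrated.
5. Compare di-8-ANEPPS responses with and without coating, since electrodes miss the local delay. Require charging several times faster than your signal, or else adjust the coating or contact area.
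6. Verify rapid kinetics by cut-open fluorimetry, because submillisecond control is unproven here.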